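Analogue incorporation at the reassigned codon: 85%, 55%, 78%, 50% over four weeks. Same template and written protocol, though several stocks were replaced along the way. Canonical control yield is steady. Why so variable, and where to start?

My best bet is variable charging of the analogue tRNA, which your canonical control wouldn't detect. Activated monomer and aminoacyl-tRNA both hydrolyse readily. Next come canonical amino acid or competing tRNA introduced with a replacement stock, then a magnesium shift affecting fidelity.

Match stock changes to the four dates, and measure acylation of any retained preps by acid PAGE. Then, in one session, test freshly charged tRNA and a poor run's prep against both old and current translation stocks.

If incorporation follows the tRNA, replace the monomer and charging reagents, and store single-use pellets at −80 °C. If it follows the stocks, swap them individually, starting with amino acids and tRNA, then titrate magnesium. Reinject an old sample too, to check that the measurement itself is steady.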